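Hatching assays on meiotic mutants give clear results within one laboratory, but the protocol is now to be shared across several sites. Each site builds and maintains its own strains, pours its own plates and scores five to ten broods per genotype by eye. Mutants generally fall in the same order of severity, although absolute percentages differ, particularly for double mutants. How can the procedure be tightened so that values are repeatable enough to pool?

Start by giving every site the same strains. With rank order preserved and doubles varying most, my best bet is differences in strain background and history, followed by scoring, then culture conditions. Meiotic mutants can accumulate genetic changes during propagation, and independently built doubles may carry different modifiers. Ask which balancer each site uses too, since it may affect homozygotes that no longer carry it. For mus-81; him-6 and slx-1; him-6, nT1 stocks can overstate lethality, so keep him-6 homozygous and balance the nuclease over hT2. The cause is unknown, and other genotypes may be unaffected.

To find out quickly, have every site assay one centrally supplied double beside its own version. If only the shared strain agrees, the strains are responsible. Also circulate one set of plate images for blind counting. Disagreement there points to scoring, while agreement on images but not on the shared strain points to conditions or handling.

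Have one laboratory outcross, verify, balance and freeze all strains, ideally with two isolates per double. A shared stock gives every site the same bias, so confirm any double with no hatching through a different balancer or unbalanced heterozygotes. Sites should thaw afresh every couple of months, grow three generations without starvation, and assay only first-generation homozygotes from heterozygous mothers, since maternal contribution can change the result considerably.

Fix the procedure as single L4s, transferred every 12 hours until laying ends, with eggs counted at transfer and unhatched eggs 24 hours later. Score blind and use whole broods, because viability can change with maternal age. Provide photographs distinguishing dead embryos from unfertilised oocytes, an easy source of disagreement in severe mutants, and agree beforehand how to handle lost or bagged mothers. Use one NGM recipe and OP50 stock, with small, thin lawns of fixed age, and verify 20°C with a logger beside the plates.

Five broods is thin for variable doubles, so aim for about fifteen across three independent runs, each including wild type and a shared reference mutant with intermediate hatching. Pilot this first, with an agreed tolerance such as five percentage points for the reference.

Pool raw counts per mother in a binomial mixed model allowing for site, run and mother, and check whether genotype effects vary by site. Record the parental balancer, and report results separately where balancers disagree. If site offsets persist, combine each site's effect relative to its own controls instead of absolute percentages.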